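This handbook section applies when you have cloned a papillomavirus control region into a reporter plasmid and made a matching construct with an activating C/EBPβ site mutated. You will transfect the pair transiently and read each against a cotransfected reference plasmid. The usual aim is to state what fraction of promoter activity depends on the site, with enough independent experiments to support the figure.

1. Settle the host before assuming any effect size. This matters most, and ease of transfection is a poor guide. For HPV18 and HPV33, expect little or no loss in C33A, about fourfold in HeLa, 2.5- to 4-fold in primary keratinocytes and anything from slight to fourfold in U2OS.

2. Look up or blot for BRM, BRG1 and the C/EBPβ isoforms. The first two are SWI/SNF ATPases that assist activation, and their scarcity may explain C33A's behavior. More activating LAP relative to inhibitory LIP may also enlarge the effect.

3. Pilot the pair in HeLa beside your preferred line, so that you can tell an unresponsive host from an unimportant site. Add primary keratinocytes when you can, as some regulation appears only there.

4. Carry a known activating-site mutant as the positive control. Excess LAP stimulates the promoter even in C33A, perhaps indirectly, and repressive sites can still work there. Neither shows that activation through your site is possible.

5. Titrate 25 to 200 ng of reporter per well in 96-well plates, holding the reference plasmid constant. Divide the mutant's area under the normalized curve by wild type's in the same cells, so that no single dose decides the answer.

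6. Calculate replication for each host, since noise and effect both vary. Use n = 8(s/d)² + 2 independent experiments for about 80% power at two-sided 5%, with s the pilot standard deviation of log2(mutant/wild type) and d the target log2 effect. To claim no effect, the 90% confidence interval must fit within a preset equivalence margin.

7. Follow up any null. If binding is abolished in vitro and the same plasmids differ in responsive cells, the site's function depends on cell type.

The evidence is thin, especially for HPV33, and other labs report mixed results, so confirm the pattern in your pilot. Do not extend these figures to other factors, repressive sites, overexpression or intact genomes.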